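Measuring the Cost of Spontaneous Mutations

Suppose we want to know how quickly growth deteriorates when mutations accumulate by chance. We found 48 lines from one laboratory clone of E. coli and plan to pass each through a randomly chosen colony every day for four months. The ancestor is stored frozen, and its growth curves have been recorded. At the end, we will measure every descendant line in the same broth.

The answer depends on how cells leave the colony. A toothpick collects from one region, and returning to that region daily amounts to a breeding program. The expanding margin is thought to favor rapid division, and the starving interior stress survival. Interior sampling thus tends to overstate the loss of growth rate and produce tougher lines, while margin sampling understates the loss. Choosing colonies randomly prevents neither outcome.

Instead, propagate from the entire colony. Mark each plate before inoculation and, after a fixed incubation, scoop up the isolated colony nearest the mark, margin and all. Vortex it in 1 mL of sterile phosphate-buffered saline until fully dispersed. Plate at once, using a dilution previously found to give separate colonies.

Periodically determine the viable count per colony, N, and express change per generation, with about log₂N generations per transfer. A colony of 10⁸ cells represents roughly 27.

Mixing does not stop faster mutants from gaining while a colony develops. Evidence for the positional effect is also narrow, so gauge its size under your conditions with parallel interior-picked and margin-picked lines.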